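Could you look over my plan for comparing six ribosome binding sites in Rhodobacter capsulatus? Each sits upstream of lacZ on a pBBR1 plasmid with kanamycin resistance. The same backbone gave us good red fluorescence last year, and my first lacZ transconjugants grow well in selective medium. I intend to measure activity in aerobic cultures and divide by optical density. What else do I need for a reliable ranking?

First establish that the cells keep the lacZ plasmid, because growth and signal can persist when most lack it. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP as well as gentamicin does, yet can leave under one plasmid per chromosome with lacZ cargo or an RSF1010 origin. Gentamicin is the default there, but your species needs its own comparison and doses.

1. Expose wild type to each drug in your assay medium. Time growth arrest, plate without antibiotic, and watch ten days for survivors. Favor fast, irreversible arrest.
2. Build one actual lacZ construct with each marker, blocking marker read-through with a terminator or reversed cassette. This pilot matters most, since last year's reporter cannot vouch for new cargo.
3. Extract total DNA at mid-exponential phase. Quantify the marker and a single-copy chromosomal gene by qPCR, with standard curves of 90–110% efficiency.
4. Divide marker copies by chromosomal copies in independent clones. Below one, change the marker before raising the dose.

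Then build your series on the backbone that passes, and recheck if you move to phototrophic growth.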